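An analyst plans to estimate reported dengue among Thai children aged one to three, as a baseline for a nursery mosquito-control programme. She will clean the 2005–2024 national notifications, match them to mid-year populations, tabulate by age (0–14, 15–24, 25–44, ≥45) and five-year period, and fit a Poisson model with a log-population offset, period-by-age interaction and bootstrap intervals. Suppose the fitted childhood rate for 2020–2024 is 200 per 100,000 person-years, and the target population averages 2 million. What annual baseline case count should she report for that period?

A Poisson model fitted to age bands estimates one rate per band and period. The childhood rate is therefore a population-weighted average over ages 0–14, with no information about differences inside that band.

Multiplying 200 per 100,000 by 2 million gives 4,000 cases a year, but this holds only if children aged one to three share the band's average rate. That is unlikely. They make up only about a fifth of the band, and reported dengue in Thailand is considerably more common in school-age children than in toddlers, partly because second infections are more often severe. The figure would probably be too high, and could make an ineffective nursery programme look successful. Bootstrap intervals would not capture this bias.

She cannot report a baseline for ages one to three from this fit. She should extract the 2020–2024 notifications for those ages and divide by five, giving the yearly counts and matching population rates as well. If exact ages are unavailable, the 0–4 band would be a closer proxy, labelled as such.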